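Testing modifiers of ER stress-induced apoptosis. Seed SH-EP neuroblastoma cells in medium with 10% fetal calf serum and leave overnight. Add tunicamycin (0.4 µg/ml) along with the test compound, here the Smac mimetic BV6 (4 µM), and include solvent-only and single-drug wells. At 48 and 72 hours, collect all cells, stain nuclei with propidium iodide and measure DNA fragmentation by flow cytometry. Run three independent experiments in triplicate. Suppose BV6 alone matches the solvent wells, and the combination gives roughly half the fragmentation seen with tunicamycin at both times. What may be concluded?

I'd usually expect a Smac mimetic to promote death, so I want to see whether anything trivial could produce apparent protection. Tunicamycin at 0.4 µg/ml is roughly 0.5 µM, which puts BV6 in about eightfold excess. Since they go in together, could BV6 keep tunicamycin out of the cells? Sequestering half of it would require a dissociation constant of a few micromolar, remarkably tight for two unrelated molecules of this kind in serum-containing medium. Competition for uptake is conceivable, but BV6 is a peptide mimetic with little resemblance to a lipid-bearing nucleoside. By comparison, it removes cIAPs within minutes to hours, well ahead of the day or more that ER stress takes to kill. Its known activity has ample time to change the response, including through NF-κB, so I have little reason to favour blocked entry.

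Could I be missing dead cells? Floating cells are collected, so detachment won't hide them. BV6 could in principle divert death towards necroptosis, which yields less sub-G1 DNA, but that would have to reroute about half the dying cells. It generally requires RIPK3 and weak caspase activity, whereas neuroblastoma lines often express little RIPK3 and no caspase inhibitor is present. A brief delay also fits poorly, because I'd expect the gap to narrow between 48 and 72 hours. With BV6 alone matching solvent, there is no separate toxicity to untangle.

I would conclude that 4 µM BV6 does not itself induce detectable DNA fragmentation and roughly halves tunicamycin-induced apoptosis, as measured by fragmentation, in SH-EP cells through 72 hours. That does not yet establish the mechanism, long-term survival or protection against other ER stressors. To extend it, I'd measure colony formation, try cIAP knockdown and thapsigargin, and check that tunicamycin still blocks glycosylation with BV6 present.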